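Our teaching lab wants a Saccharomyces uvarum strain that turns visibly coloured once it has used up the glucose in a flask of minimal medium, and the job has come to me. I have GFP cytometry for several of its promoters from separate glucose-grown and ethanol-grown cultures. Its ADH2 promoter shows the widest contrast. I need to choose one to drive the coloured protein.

Brightness on ethanol does not tell me what happens after glucose runs out. In S. cerevisiae, ADH2 can be tens of times weaker after that transition in minimal medium, which would leave our flasks pale. I do not know whether this species does the same. I will follow GFP from its ADH2 promoter and its SSA1 and HXT7 counterparts through the actual classroom culture, alongside an untagged strain, while measuring glucose and ethanol. The two that best combine a dim start with brightness at class time get tested with the coloured protein.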